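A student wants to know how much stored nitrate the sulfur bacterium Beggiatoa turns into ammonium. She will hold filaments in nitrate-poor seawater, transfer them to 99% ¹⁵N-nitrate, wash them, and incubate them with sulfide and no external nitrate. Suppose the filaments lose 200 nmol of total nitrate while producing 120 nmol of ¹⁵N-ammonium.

**1. Does this establish that 60% became ammonium?**

No. That reading assumes the internal nitrate is as enriched as the tracer. A marine diatom can have only about half its store labeled after starvation and reloading, which makes labeled products understate conversion. That finding does not settle the enrichment in Beggiatoa, so she should regard it as unknown until she measures it.

**2. Which measurement makes the result interpretable?**

She needs the store's ¹⁵N fraction at the start. She should rinse three portions of loaded filaments in nitrate-free NaCl solution of matching salinity, pellet them and freeze them at -20°C. A NOx analyzer gives total nitrate, and the cadmium/sulfamic acid assay, run alongside a standard of known enrichment, gives ¹⁵N-nitrate. The fraction f is labeled nitrate divided by total nitrate.

**3. What should she report if f is 0.75?**

Ammonium from the store is 120/0.75 = 160 nmol. Of the apparent 80 nmol deficit, half is simply unlabeled ammonium. She should report 80% conversion and limit her search for other sinks to the remaining 40 nmol.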